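A computational chemist would naturally assume that a receptor model is worth keeping only if it holds its ligand as the crystal structure does. Yet a model with an unusual pose can be the best at finding other active compounds, possibly because its pocket suits them better. Filtering on pose discards it untested.

Biophysicists run a similar risk when they time rotary motors by watching attached beads. Keeping only beads that draw clear circles excludes many working motors with blurred tracks, and can lower the estimated speed while the kinetic curves look normal.

In both cases, resemblance to an ideal example decides what gets measured.

**Worked case**

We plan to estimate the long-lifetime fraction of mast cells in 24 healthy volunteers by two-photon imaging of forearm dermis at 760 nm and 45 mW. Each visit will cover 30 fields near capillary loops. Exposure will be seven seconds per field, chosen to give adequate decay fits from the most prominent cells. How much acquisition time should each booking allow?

Multiplication gives three and a half minutes, but that exposure is tailored to the showpiece cells, so any class unlike them may drop out. Prominence here does what the crystal pose and the clean circle did above.

Which class suffers has to be known from measurement. Although long-lifetime cells are the brighter ones in unsensitized cultures, in living dermis they are about 2.5 to 2.7 times dimmer than short-lifetime cells. The reversal is unexplained. This timetable would probably yield good fits and too low a long-lifetime fraction.

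A rejected model can be retrieved from disk, but uncollected photons cannot, so the correction belongs in the booking. Allow provisionally about 20 seconds per field, or ten minutes of acquisition. Pilot both groups at matched depths and fixed, safe power, and calculate the final exposure as pilot time × required photons / pilot photons, using long-lifetime cells. Set the detection threshold on those cells too.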